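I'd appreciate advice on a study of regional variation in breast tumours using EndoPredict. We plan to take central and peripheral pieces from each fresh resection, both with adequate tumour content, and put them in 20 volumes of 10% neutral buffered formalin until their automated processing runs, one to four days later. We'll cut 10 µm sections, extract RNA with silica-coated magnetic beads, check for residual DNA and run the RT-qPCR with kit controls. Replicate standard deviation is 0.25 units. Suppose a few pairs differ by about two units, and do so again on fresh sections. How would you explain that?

EndoPredict measures eight genes related to proliferation and hormone receptor signalling against three reference genes, using short amplicons designed for formalin-fixed tissue. Fragmentation and crosslinking reduce the amount of amplifiable RNA, but they affect target and reference transcripts broadly alike, so most of that loss cancels on normalisation.

The range of one to four days in formalin is worth a thought, because recutting the same blocks would reproduce any fixation effect. To explain your result, though, fixation would have to differ considerably within a pair and alter the target genes selectively enough to move the score by two units. Pieces from one resection enter formalin together and would normally share a processing run. Even a day in 20 volumes is adequate for small pieces, and a few more days should mainly raise Ct values across all the genes. Fixation time is therefore an implausible cause of a gap this large.

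Measurement noise does not explain it either. With a replicate standard deviation of 0.25, the difference between two measurements has a standard deviation of about 0.35, so two units is nearly six standard deviations. Its recurrence on fresh sections also rules out a one-off extraction or PCR error.

I would interpret those pairs as showing real regional differences in expression. The growing edge of a tumour can be more proliferative than its centre, and regions can differ in oestrogen receptor signalling, clonal makeup and accompanying stroma. The individual gene values will show which component is responsible: higher BIRC5 and UBE2C would point to proliferation, while lower IL6ST, STC2 or RBBP8 would point to weaker hormone receptor signalling.

Your finding would be that most tumours score similarly in both regions, while a minority vary enough for the sampling site to matter. Report how many pairs straddle the EP cutoff of 5, since those would change molecular risk category.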